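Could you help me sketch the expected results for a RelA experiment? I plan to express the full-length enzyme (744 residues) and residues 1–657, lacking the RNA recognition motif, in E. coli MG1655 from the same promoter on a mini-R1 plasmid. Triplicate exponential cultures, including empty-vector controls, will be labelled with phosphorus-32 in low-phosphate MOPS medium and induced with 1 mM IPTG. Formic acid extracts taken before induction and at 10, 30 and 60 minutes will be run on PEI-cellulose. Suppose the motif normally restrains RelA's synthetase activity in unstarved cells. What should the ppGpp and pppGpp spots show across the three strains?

If the motif restrains the synthetase, removing it should raise alarmone production without starvation. Expression from a low-copy mini-R1 plasmid should keep extra full-length RelA modest enough for this difference to show.

Unequal protein abundance could imitate altered regulation. However, both constructs share a promoter, vector and N-terminus, so their synthesis rates should be similar. Explaining a strong signal would require severalfold more truncated protein, whereas removing a terminal domain more often leaves stability similar or lower. An immunoblot against the shared region would support a per-enzyme claim, but abundance is unlikely to reverse the pattern.

Low phosphate could also trigger SpoT-dependent accumulation. This requires phosphate to run out, which is unlikely in dilute exponential cultures and would show in the empty-vector lanes.

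Before induction, all three strains should therefore show faint ppGpp and barely detectable pppGpp. The empty vector should remain at baseline, and full-length RelA should give little or only a modest increase. RelA 1–657 should give clearly stronger spots, probably emerging by 10 minutes and pronounced at 30–60 minutes, with declining GTP and slower growth. The ppGpp spot should exceed the pppGpp spot, which lies nearer the origin, because GppA converts pppGpp to ppGpp.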